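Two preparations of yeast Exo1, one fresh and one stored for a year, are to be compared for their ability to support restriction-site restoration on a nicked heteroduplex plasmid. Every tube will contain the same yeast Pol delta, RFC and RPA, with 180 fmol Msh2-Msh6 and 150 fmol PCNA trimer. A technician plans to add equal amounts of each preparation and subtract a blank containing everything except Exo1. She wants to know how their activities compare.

Pol delta's strand-displacement background nearly disappears when yeast Msh2-Msh6 slightly exceeds PCNA.

1. When does this distort a subtraction?

It does so when the samples contain Msh2-Msh6 and the blank does not. The blank is then too high, and nuclease activity is understated.

2. Is her blank affected in that way?

No. It has the same Msh2-Msh6 and PCNA as both samples, so it already includes any suppression.

3. How should she calculate the result?

She should subtract her planned blank from each preparation's yield and compare the two differences.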